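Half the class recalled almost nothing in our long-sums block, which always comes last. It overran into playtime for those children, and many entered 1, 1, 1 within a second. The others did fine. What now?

Those children almost certainly gave up to get out to play, so their scores don't measure memory. I'd rerun it.

- Retest the whole class on both short and long sums with fresh lists, well clear of playtime, counterbalancing block order.
- Size the session for the slowest children, splitting it if needed, and make clear that finishing early won't mean leaving early.
- Have the program pause and alert you after very fast, repeated entries.

If you can't retest, treat all trials after playtime began as missing, check earlier ones for rushing, and report the exclusion. The earlier blocks should be usable, but the long-sums comparison is only exploratory, because length is confounded with order and you have probably lost the slower calculators.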